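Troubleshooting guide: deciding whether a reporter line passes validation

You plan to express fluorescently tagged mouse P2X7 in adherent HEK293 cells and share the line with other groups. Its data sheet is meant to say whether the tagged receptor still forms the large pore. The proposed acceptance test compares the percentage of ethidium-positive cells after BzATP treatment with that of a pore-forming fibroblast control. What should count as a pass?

**Why the proposed test is insufficient**

Cells can equal the control on ethidium without detectably passing a larger dye. This happens in HCLE human corneal monolayers during 20 minutes in 100 µM BzATP. Their final ethidium count resembles that of fibroblasts, but entry is delayed and attached cells remain negative for TO-PRO-3. Whether your engineered line does likewise has to be measured, so build the acceptance test around both dyes.

**What to run**

1. Assign ethidium and TO-PRO-3 to different wells of the reporter line and of a control such as IMR90. Check that the tag does not bleed into either channel.
2. Add matching vehicle wells and wells with a selective P2X7 antagonist effective on mouse and human receptors.
3. Apply 100 µM BzATP and acquire images continuously for 20 minutes, maintaining 37°C and 5% CO2.
4. Measure the percentage positive and the delay before uptake first appears. Omit cells that are lifting off, as shedding cells can take in TO-PRO-3 when their attached neighbors do not.

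**How to act on the results**

If the control lacks antagonist-sensitive uptake of either dye, check the reagents, cells and imaging settings, then repeat the run.

If the reporter line stains just as well with antagonist, do not attribute the staining to its P2X7.

If it admits ethidium alone, raise the dose or prolong the exposure, carrying every control along to detect nonspecific staining. Slow TO-PRO-3 entry could become visible, though this is not assured. Neither outcome identifies the tag or anything else as the cause, and continued lack of signal cannot exclude sparse pores.

For an ethidium-only line, the data sheet should state that ethidium entered and TO-PRO-3 was not detected, without certifying or denying the pore. Award a pass when both dyes enter in an antagonist-sensitive manner, list the conditions used, and revalidate whenever they change.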